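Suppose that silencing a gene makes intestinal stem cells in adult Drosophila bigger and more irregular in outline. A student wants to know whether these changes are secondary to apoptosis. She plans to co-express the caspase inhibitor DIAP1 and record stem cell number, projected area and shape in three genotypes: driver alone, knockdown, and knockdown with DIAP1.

**1. If cells with both transgenes remain larger than driver-only cells, has the enlargement persisted?**

She cannot tell. DIAP1 by itself produces larger stem cells without changing their number, and normally rare large cells become several times more common. This is known for one line driven by esgSu(H) in the posterior midgut of mated females at 29°C. Her cells might have kept the knockdown's enlargement, or lost it and gained the inhibitor's.

**2. How should she build and read the experiment?**

First, she should add a fourth genotype with the same DIAP1 line and driver but no knockdown. All groups should be age-matched, induced together and imaged together.

Second, she should compare DIAP1-only areas with driver-only areas. A higher proportion of large cells shows that her line moves the baseline.

Third, she should compare knockdown plus DIAP1 with DIAP1 alone. Extra enlargement supports persistence. Similar enlargement shows neither that the phenotype depends on apoptosis nor that it is independent.

Fourth, she should consider size when reading shape. Bigger cells have more convoluted outlines whether or not they express DIAP1, so a size shift can imitate a lasting defect or a rescue. Comparing cells of similar size is workable. Cells above 50 µm² are one usable subset, although that cutoff does not guarantee equal sizes and leaves few driver-only cells. She should retain the all-cell comparison, because selection can remove part of a real phenotype.

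Finally, she can read stem cell number in the usual way, provided her DIAP1 line alone leaves it unchanged.

**3. Why do DIAP1-expressing cells enlarge, and must she find out first?**

The cause is unknown. It may be DIAP1 itself, or the stock's genetic background or insertion site. Each possibility calls for the same control, so she should start now with four genotypes and measure persistence from the DIAP1-only group.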